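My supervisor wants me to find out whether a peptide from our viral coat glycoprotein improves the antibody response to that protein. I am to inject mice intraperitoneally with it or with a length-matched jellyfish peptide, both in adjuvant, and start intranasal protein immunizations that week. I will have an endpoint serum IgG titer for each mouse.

I should add an adjuvant-only group and take it through every protein immunization. At least one unrelated priming peptide leaves mice with about a third of the usual titer after intranasal protein. If the jellyfish peptide does likewise, ours would look like an improvement while changing nothing. Nobody knows how common that is, so I have to measure it.

I'll compare final log titers by ANOVA, with confidence intervals for each peptide against adjuvant alone. I'll write "improved" only if our peptide exceeds both that group and the jellyfish control.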